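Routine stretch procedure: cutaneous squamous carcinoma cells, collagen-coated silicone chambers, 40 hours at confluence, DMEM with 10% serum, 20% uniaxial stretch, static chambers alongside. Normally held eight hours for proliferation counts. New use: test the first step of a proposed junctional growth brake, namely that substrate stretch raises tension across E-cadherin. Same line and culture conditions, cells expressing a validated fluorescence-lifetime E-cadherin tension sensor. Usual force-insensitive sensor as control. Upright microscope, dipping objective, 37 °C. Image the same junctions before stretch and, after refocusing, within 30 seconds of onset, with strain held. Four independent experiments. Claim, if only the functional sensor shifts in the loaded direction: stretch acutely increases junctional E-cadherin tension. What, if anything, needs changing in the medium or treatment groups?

I'm moving from an eight-hour growth readout to a measurement within seconds, so I need to know what could shift lifetime, or hide a shift, in that window.

After 40 hours at confluence, the medium may be low in glucose and growth factors. That could matter for proliferation, but here the pull is transmitted mechanically, and each junction has the same nutrient supply before and after. Adhesion needs calcium, and DMEM's roughly 1.8 mM is far more than the cells can deplete. Serum may raise resting tension, but if that saturated the sensor, I'd get a false negative, and I'm only making the claim on a positive.

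Bicarbonate medium drifts alkaline if it's open to air under a dipping objective. For millilitres of medium, that takes minutes to tens of minutes, so I expect little change between closely paired images. The force-insensitive sensor would also share any pH or temperature effect on the fluorophores. The same goes for medium background and refocusing, which give me no reason to expect a shift in the functional sensor alone.

Could the load disappear before I see it? Strain reaches attached cells almost immediately, while cytoskeletal relaxation takes tens of seconds to minutes and cadherin turnover takes minutes or longer. I may miss the peak, but I'd expect some load to remain from a held 20% stretch.

Do I need another group? A myosin inhibitor or cadherin-blocking antibody would address how the load arises, which goes beyond my claim, and both would alter the starting junctions. Paired imaging already supplies the baseline, and the four experiments supply independent replication. A selective shift towards longer donor lifetime would support an acute rise in E-cadherin tension.

I'll run it as planned, with the same medium and treatment groups.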